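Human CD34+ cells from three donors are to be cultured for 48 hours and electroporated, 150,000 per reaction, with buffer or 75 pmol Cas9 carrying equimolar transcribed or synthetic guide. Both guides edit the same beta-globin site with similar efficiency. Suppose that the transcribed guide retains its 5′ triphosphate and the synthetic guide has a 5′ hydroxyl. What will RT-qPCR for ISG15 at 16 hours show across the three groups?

ISG15 is an interferon-stimulated gene, so the comparison depends on which treatment engages an innate nucleic acid sensor. Cytosolic RIG-I recognises a 5′ triphosphate next to base-paired RNA. The transcribed guide supplies the triphosphate and is structured, and transcription can add double-stranded by-products. The synthetic guide's 5′ hydroxyl is a poor ligand. Human CD34+ cells can respond through RIG-I and MAVS, and 16 hours allows ample time for ISG15 transcripts to accumulate.

One possibility is that Cas9 shields the guide from detection. To abolish the response, however, shielding would have to be nearly complete and lasting. An equimolar mixture usually leaves some RNA unbound, and even 1% of 75 pmol is roughly three million molecules per cell in the cuvette. Only a small fraction of that needs to enter, so shielding is unlikely to prevent induction.

Another is that the double-strand breaks themselves cause inflammatory signalling and cell death. These cells do mount a p53 response to cutting, which could raise ISG15 modestly relative to buffer. To obscure the comparison, that effect would have to approach the strength of direct RIG-I stimulation, which is unlikely from cutting one locus, particularly before much cell division has generated micronuclei. Both guides also edit the same site with similar efficiency, so damage is approximately matched and cannot readily explain a large difference between them.

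ISG15 should therefore be strongly elevated with the transcribed guide, by a rough estimate tenfold to a hundredfold or more over buffer, while the synthetic guide should remain at or slightly above the buffer level. The magnitude will vary among donors, but the pattern should hold in all three. Phosphatase treatment of the transcribed guide should remove much of the induction, confirming the contribution of its 5′ end.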